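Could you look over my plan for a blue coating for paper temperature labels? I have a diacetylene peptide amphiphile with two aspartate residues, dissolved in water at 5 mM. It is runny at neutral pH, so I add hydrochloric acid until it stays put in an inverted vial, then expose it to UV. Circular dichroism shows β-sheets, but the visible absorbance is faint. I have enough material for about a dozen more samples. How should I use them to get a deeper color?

Faint spectra like yours can arise when molecules assemble well but hold their diacetylenes in an unreactive arrangement. Acid removes carboxylate charge and encourages gelation, yet the reaction apparently needs a particular geometry that neither a gel nor a β-sheet signal guarantees.

Spend your material on pH first. Make fresh 5 mM solution without added salt, set it to pH 7, and irradiate it while it is still runny. Such a liquid can already contain long fibers. Treat portions at pH 5 and 9 identically, taking spectra at intervals from 30 seconds to one hour.

Rank the samples by absorbance integrated from 400 to 700 nm at equal exposure. Since you want blue, also divide the absorbance at 640 nm by that at 530 nm. A high ratio indicates ordered, blue polymer, although neither number gives absolute conversion. Use your remaining samples for smaller pH steps around the winner.

The evidence for starting at neutrality comes from one glutamate-bearing molecule, so let your own spectra decide for the aspartate version.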